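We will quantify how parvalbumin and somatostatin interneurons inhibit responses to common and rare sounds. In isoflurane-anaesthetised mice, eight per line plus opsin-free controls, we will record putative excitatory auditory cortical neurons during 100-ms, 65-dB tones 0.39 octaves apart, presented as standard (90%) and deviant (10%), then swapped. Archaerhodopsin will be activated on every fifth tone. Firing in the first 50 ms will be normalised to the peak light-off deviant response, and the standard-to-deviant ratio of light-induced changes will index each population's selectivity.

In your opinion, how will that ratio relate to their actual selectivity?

I'm using added spikes to measure removed inhibition, an approach that works best in neurons whose output rises fairly steadily with input. So I need to ask whether these cells have room to respond in both conditions. The normalisation itself is harmless, since dividing both changes by the same number leaves their ratio untouched.

A ceiling is my first concern. Deviants already evoke more firing, so if they left no headroom, even unselective disinhibition would look standard-selective. To double the ratio, the input-output slope at the deviant response would have to be half that at the standard. That is plausible in neurons driven near their maximum rate. But excitatory cortical cells under isoflurane typically give around a spike or less per moderate tone, with frequent failures, and can fire several in 50 ms when disinhibited. Being the larger response doesn't put the deviant near saturation. A few reliable onset cells might be limited, but I doubt they would dominate. I could confirm that by checking whether the deviant increment shrinks in the most strongly driven units.

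Sparse firing makes me consider the other end too. A heavily adapted standard response may sit below threshold, hiding some released input and pushing the ratio down. With 65-dB tones and frequencies that both drive the unit, standards should usually retain a measurable response, so I expect a modest bias. It does mean that the ratio describes effects on spiking, and cannot be read as an exact ratio of inhibitory conductances.

I expect the ratio to track each population's functional selectivity reasonably well, without important inflation from a ceiling. A value near one means similar numbers of spikes are suppressed for both tones, and a value clearly above one means preferential suppression of standards. I'd calculate it from each mouse's mean changes, because near-zero deviant changes make single-cell ratios unstable.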